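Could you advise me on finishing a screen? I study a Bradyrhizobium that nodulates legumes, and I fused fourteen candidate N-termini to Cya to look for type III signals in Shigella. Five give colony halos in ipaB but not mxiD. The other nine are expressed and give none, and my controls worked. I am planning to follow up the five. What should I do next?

Test all nine in liquid culture before dropping any, because secreted fusions can lack halos. Immunoblot pellets and roughly 25-fold concentrated supernatants from exponential cultures of both strains. For each construct, confirm that cAMP receptor protein stays inside and ipaB releases IpaD.

Calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) Cya bands, where c is their ratio of culture volumes loaded. Require a clear share in ipaB alone, compared with known secreted and non-secreted fusions, since no cutoff is validated. A trace of a very abundant fusion does not count.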